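A microscopist would expect vessel-tracing software to handle thick vessels easily. Yet a program trained on eye and chick membrane photographs can draw one wide skin vessel as a mesh, possibly because its width and texture are unfamiliar.

Bioprinters meet a related surprise. Gelatin-based gel printed into a particle bath is far softer than cast samples predict, probably because trapped particles melt and leave pores. Each prediction makes unfamiliar material resemble its source.

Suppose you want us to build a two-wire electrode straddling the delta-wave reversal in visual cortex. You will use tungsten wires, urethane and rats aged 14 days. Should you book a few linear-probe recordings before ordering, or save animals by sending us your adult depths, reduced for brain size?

Depths transferred between ages bring assumptions with them. Your adults are the training photographs or the castings, and a size adjustment leaves their physiology built in. Both wires might end up above the reversal, so subtracting their signals would cancel much of the wave.

We recommend the recordings. In hindlimb cortex under urethane, two-week-old rats have adult-like layer thickness but immature middle-layer currents. Their reversal is gradual and lies at 750–900 µm, against 400 µm in adults, so scaling down worsens the error. Visual cortex needs its own measurement. Span it in several pups, using a neck reference, find the 0.5–3 Hz power trough, and verify opposite polarities around it. Send us the median depth and its spread.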